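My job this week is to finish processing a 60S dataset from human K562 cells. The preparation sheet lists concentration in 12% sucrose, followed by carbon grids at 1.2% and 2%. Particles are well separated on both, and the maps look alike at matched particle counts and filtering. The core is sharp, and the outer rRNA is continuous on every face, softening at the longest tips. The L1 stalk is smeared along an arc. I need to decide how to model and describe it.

Weak density on a free subunit makes me check its history, because removing sucrose can cause clumping and peripheral disorder while leaving a beautiful core. Here, though, sucrose was present in the concentrator and on the grids, and the higher final concentration changed nothing. The dispersed particles and continuous outer rRNA also fit a healthy sample. I have no reason to request another preparation.

The L1 stalk normally swings about its base, so I will treat this as ordinary motion. I will start from the consensus alignment, make a soft mask wide enough to cover the whole arc and run focused 3D classification without realignment. If distinct positions emerge, I will reconstruct each class and fit the stalk as a rigid body where the density supports it. If the movement is continuous, I will use variability analysis to show its range.

For the figures, I will filter by local resolution and leave unsupported tips unmodelled. The text can describe the stalk as mobile, with atomic detail claimed only where I can see it.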